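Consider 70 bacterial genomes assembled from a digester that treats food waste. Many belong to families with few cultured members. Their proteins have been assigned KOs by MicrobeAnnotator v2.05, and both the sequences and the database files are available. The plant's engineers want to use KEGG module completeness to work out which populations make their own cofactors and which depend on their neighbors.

The customary calculation counts every KOfam call as present, which wrongly assumes that every call passed a test.

A profile is built from known members of a KO. Searching with it gives high bit scores to close homologs, intermediate scores to divergent homologs and superfamily relatives, and low scores to chance matches. A threshold separates members from the rest, but profiles built from very few sequences have none. This annotator then accepts any match, even at an e-value above 1. Completeness is the fraction of module steps filled, so one false call can add 1/n to a module of n steps, and can complete a one-step module outright.

The most important correction follows directly. List every KO without a numeric threshold in your KOfam release's metadata, and delete it from every genome, whatever its source label.

If such a KO is needed, its missing test must be supplied. An e-value cutoff can admit relatives with other functions, so score the profile against the sequences that built it and restore only hits reaching the minimum. Failing that, mark dependent modules as unassessed.

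For a profile with threshold T, keep hits with score S ≥ T. Because T reflects known sequences, true homologs from little-studied families can fall below it. Simply lowering T would admit proteins that resemble several KOs, so we also require agreement. From unfiltered results, searching again if necessary, collect each unannotated protein's hits with E ≤ 1e-5 and S ≥ 0.5T. Assign a KO only if that set names exactly one.

Now recompute completeness from each protein's accepted hit with the lowest e-value. Compare values before and after each correction, trace surprisingly widespread short modules to their hits, and check decisive calls against reference alignments, domains and neighboring genes. These checks matter because support is computational and confined to bacteria, the rescue cutoffs may not be optimal, and rescued enzymes may use related substrates.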